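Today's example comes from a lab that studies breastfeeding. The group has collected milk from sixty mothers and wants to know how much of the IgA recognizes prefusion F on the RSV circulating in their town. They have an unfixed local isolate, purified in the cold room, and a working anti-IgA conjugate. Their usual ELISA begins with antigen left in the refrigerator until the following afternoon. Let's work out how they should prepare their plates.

The decision that matters most is to coat briefly at 20 °C. Many RSV clinical isolates are less stable in the refrigerator, and a sensitive one can lose much of its prefusion signal there in a day. Total F is unchanged, so the plate looks fine while the milk probably seems poorer in prefusion antibodies than it is.

Begin with virions in PBS at a controlled 20 °C, coat for one to two hours, block, and add the milk straight away. Be quick, because prefusion F also fades at 20 °C. Keep blocked plates out of the fridge, and don't assume that ice is safe.

Next, test your own isolate. Compare 4 °C with 20 °C at baseline, 12 hours, 24 hours and the duration you intend to use. Those hours of cold room purification count as exposure. Damage can appear late, so passing at 12 hours cannot justify a longer hold.

At each point, probe at least three wells with prefusion-specific AM22 and three matching wells with palivizumab, which sees both conformations. Subtract background and call the signals P and T. Calculate P/(P + T), then divide by its baseline value. That gives you relative retention, which is different from the true fraction of prefusion molecules.

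Choose the condition with the best retention and adequate total signal, and put both antibodies on every milk plate. If the fridge passes, you may use it. If you must coat overnight at 20 °C, seal the plate and keep the time as short as you can. If neither stays near baseline, coat on the day. Should you also need infectivity, titrate it separately, because noninfectious virus can still bind AM22.

Finally, the conformational evidence is thin, resting on one isolate in suspension. Purified or plate-bound virions may differ, and my buffer and coating times are untested starting points for your pilot.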